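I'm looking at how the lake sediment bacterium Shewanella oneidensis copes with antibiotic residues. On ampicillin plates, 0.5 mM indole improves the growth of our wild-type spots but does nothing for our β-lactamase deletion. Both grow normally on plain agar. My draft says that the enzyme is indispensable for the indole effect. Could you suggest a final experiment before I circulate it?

The natural first move is to reduce the ampicillin and leave indole unchanged. However, the deletion may have shifted the protective indole dose too, so vary both.

Match inhibition between strains, then spot dilutions at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without ampicillin, enclosing each level separately. Look for a higher ratio of drug to drug-free counts than at zero indole. Failing that, try 0.05 mM, 2 mM if tolerated, and nearby ampicillin doses. Drop "indispensable" if any concentration reproducibly protects. Keep it, for that range, only if none does and complementation restores protection.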